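When a little activity produces a full response, much can be lost unnoticed.

Mice missing a receptor from many neurons in one brain region can still perform tasks that depend on that region, possibly because the remaining cells suffice. Recording currents from individual neurons exposes what the behaviour conceals.

Yeast that splice a nutritional marker's RNA poorly can still grow on selective plates, because growth requires very little product. With a reporter of intermediate strength, mutant and normal strains both form colonies, although their protein blots differ sharply.

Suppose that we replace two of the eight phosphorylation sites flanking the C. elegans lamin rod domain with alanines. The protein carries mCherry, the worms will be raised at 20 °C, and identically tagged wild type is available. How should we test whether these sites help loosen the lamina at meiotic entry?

Six sites remain, so any loss is likely to be partial, and an undemanding test could overlook it. The customary test, stripping lamin with detergent, resembles the task or the plate: residual phosphorylation may be enough to pass, making the two sites seem dispensable.

Indeed, a two-site mutant can extract normally while largely losing the meiotic drop in its rim-to-interior lamin ratio. Make that ratio a principal measurement, using unextracted gonads alongside extracted ones. Take single equatorial planes, subtract background, and divide each gonad's mean transition-zone ratio by its mitotic mean. With gonads as replicates, a value nearer 1 than wild type's indicates that the sites contribute.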